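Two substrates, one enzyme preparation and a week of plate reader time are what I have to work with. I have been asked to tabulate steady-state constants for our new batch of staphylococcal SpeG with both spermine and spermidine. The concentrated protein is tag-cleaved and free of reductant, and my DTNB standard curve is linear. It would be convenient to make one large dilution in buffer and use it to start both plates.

I actually need two dilution series, each containing the polyamine it will be tested with. These substrates also occupy a site between SpeG subunits, ordering a loop and changing assembly. That may be why enzyme started from plain buffer can show only around a thousandth of its primed efficiency, along with extra cooperativity.

For each substrate, I will prepare 100 µg/mL protein in 4 mM polyamine, followed by a working stock in 0.4 mM. The stocks will contain 40 nM monomer for spermine and 100 nM for spermidine. Each gets diluted twentyfold into double-strength test solutions and left until further waiting no longer alters the rate. An equal volume of 2 mM acetyl-CoA then starts turnover. I must add 10 µM carryover to the final concentrations and keep consumption near 10%.

Hill fits should put half-saturation around 60–70 µM for both. I expect spermine to be hyperbolic, whereas a coefficient near 2 for spermidine would not worry me. Since detergent, temperature and reagent concentrations may also affect the gain, I will hold those fixed in an unprimed control and state the addition order under the table.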